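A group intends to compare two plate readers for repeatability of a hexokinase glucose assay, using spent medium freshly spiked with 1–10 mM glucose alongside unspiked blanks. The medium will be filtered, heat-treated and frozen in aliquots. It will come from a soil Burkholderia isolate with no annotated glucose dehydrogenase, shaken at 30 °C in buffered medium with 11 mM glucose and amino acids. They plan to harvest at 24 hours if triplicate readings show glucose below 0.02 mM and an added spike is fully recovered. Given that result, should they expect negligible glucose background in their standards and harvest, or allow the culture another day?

The hexokinase assay couples glucose phosphorylation to the formation of NADH or NADPH, read at 340 nm. In clean solutions, a low signal means little glucose because both enzymes are active and nothing consumes the reduced cofactor. Spent bacterial medium could violate either condition, but inhibition or cofactor loss would also reduce recovery of the added spike. Full recovery therefore supports taking the triplicate readings at face value.

Disappearance of glucose need not mean that its carbon has been used up. Many Burkholderia oxidise glucose to gluconate and 2-ketogluconate, and a missing annotation does not exclude that activity. This would matter if the aim were carbon starvation. Here the medium only has to lack material that reads as glucose, and neither acid is a hexokinase substrate or reverts to glucose on heating or freezing. Acidification sufficient to disturb the assay is countered by the buffer and would have shown in the spike recovery.

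Glucose could conceivably reappear after harvest through breakdown of cellular or secreted polysaccharides. However, filtration removes the cells, heating and freezing suppress remaining enzymes, and substantial chemical hydrolysis generally requires much harsher acidity than a buffered culture provides. The same treatments protect against loss of added glucose, as does spiking the standards freshly. Amino acids and metabolites may contribute some absorbance at 340 nm, but the unspiked blanks measure that contribution.

The remaining question is scale. A residual below 0.02 mM means that more than 99.8% of the original glucose has gone. It amounts to less than 2% of the lowest standard and 0.2% of the highest. Moreover, both readers will receive the same medium, so any residual is a small common offset with essentially no effect on the scatter among replicates. Another day of culture could remove only that trace, while allowing more lysis and potentially more ultraviolet-absorbing material to accumulate.

Given the stated result, the group should expect negligible glucose background and harvest at 24 hours.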